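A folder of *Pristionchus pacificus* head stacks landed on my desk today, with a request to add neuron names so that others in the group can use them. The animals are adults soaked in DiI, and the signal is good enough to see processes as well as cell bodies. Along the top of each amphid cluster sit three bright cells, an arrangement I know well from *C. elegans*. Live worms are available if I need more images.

A quick pass would put ASK, ADL and ASI on those cells, and each name would land one cell too far forward. Dye filling is a trait that can change between homologs. This species fills the putative ADF and leaves ASI unstained, so my working order should be ADF, ASK, ADL.

What can I trust apart from the pattern? Axon route is my strongest evidence. I will look for the process that misses the amphid commissure, runs laterally into the nerve ring and divides into dorsal and ventral branches. That gives me ADL, and I can count toward the nose from there.

With the spare worms I will try DiO, expecting only ADL and the more ventral ASJ. If I can get the lines, *Ppa-odr-7* should light the first cell and *Ppa-odr-3* the second.

Only afterward will I inspect the first cell's tip for its bulb and twin cilia, which may be too close to resolve. My labels will say that ADL is well supported, that ADF is tentative, and that neither name establishes function.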